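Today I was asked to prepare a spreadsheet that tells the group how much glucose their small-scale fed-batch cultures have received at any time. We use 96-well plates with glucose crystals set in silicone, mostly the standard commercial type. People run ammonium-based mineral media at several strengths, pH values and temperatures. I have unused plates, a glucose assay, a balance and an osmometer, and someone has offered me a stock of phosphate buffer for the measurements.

My most important choice is the liquid. Release is osmotic, which makes a matched buffer look adequate, but the standard matrix also responds to ammonium. Measurable delivery drops to about half by 20 mM and then stays level to around 100 mM. With plain phosphate buffer, my predictions would be about double the real figures. The explanation may be that ammonia reacts with glucose in the silicone, but the products are unidentified and I cannot assume cells use them.

First, I will choose our most common medium as the reference and run it without cells, nitrogen source included. Each time point across a normal run gets three separate wells, with weighing to account for evaporation.

Second, I will fit glucose mass against time as m = v_ref × t + m0. The intercept stays because it holds the initial burst. Values above roughly 13 mg go, because standard plates saturate there in ammonium media. For 1 mL at 37 °C, pH 7.5 and 580 mOsmol/L, I should expect around 0.09 mg/h and 0.9 mg.

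Third, I will change one factor at a time and obtain a rate, v_i, for each. Dilute media and warmer incubation should speed release. I expect little change between pH 6.5 and 8, but more than double the rate near pH 5.

Fourth, the spreadsheet will multiply the effects: m = v_ref × Π(v_i / v_ref) × t + m0.

Fifth, I will challenge it with combinations I did not fit, looking for agreement within the 10% well-to-well tolerance. Anything both acidic and ammonium-free gets measured directly, as those effects may not be independent.

Finally, real cultures must show near-zero glucose and a low oxygen transfer plateau after their batch phase.

Each plate formulation needs its own sheet. The reformulated high-release silicone hardly responds to ammonium, pH or osmolality and has a bigger burst, so my standard values would be wrong for it. Complex media will need separate measurements too.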